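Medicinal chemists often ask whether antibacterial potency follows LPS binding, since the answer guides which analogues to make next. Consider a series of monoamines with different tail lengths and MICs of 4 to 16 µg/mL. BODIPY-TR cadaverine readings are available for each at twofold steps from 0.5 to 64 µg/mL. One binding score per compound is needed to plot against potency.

Scoring by the top dose can manufacture a false trend. Beyond about twice the MIC, such amphiphiles can lose fluorescence, so the most potent may appear to bind least. Quenching within mixed micelles containing LPS is the probable cause, and neither LPS-free blanks nor staying under the critical micelle concentration excludes it. As this threshold is known from few compounds, plot each curve first. Take scores at one molar concentration where all curves still ascend, looking between one eighth of the MIC and the MIC. Only then test the relationship with potency.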